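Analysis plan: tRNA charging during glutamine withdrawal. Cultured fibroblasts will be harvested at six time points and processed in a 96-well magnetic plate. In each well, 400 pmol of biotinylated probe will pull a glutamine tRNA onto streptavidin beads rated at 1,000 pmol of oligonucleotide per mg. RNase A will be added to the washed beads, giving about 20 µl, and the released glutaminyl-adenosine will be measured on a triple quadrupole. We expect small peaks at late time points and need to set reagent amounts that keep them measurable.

The usual first move would be to dispense extra beads so that no tRNA escapes. However, the product must also come off the beads. Once the probe is covered, more beads capture little more, and doubling them in a digest this small can cost over half the signal, whichever detector is used. Poorer digestion is the suspected reason.

We will therefore set bead mass at 1.25 × probe amount ÷ rated capacity, which is 1.25 × 400 ÷ 1,000 = 0.5 mg per well. If late samples give weak peaks, we will raise total RNA input for the entire time course.

Evidence for the loss is limited to one bead type and one tRNA, so we will first run pooled RNA with 0.25, 0.5 and 1 mg in triplicate. Signal will be calculated as (summed isomer area ÷ internal standard area) × (total supernatant volume ÷ aliquot volume), with standard added to the aliquot. We will adopt the lowest mass giving nearly full signal. All wells will then receive identical bead and RNA amounts, so that shifting recovery does not imitate a starvation response.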